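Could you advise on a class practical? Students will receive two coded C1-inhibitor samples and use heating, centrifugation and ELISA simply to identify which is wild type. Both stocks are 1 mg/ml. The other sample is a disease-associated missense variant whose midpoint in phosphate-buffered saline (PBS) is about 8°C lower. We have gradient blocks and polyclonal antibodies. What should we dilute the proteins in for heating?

Plain buffer is the natural choice, and it does remove a protein from the pressures of its normal surroundings. That causes trouble when a defect depends on those pressures and someone takes its absence as proof of health. A C1-inhibitor variant can match wild type in PBS while being less stable in 30% Ficoll, probably because of crowding.

Your variant, however, already separates from wild type in PBS, and the students need only tell the tubes apart. Crowding might well change the size of the gap, but it couldn't change which tube is which.

Use PBS, pH 7.4, with protein at 250 μg/ml. Heat for two hours across 37–70°C, chill, spin and compare the supernatants with unheated controls. The sample with the lower midpoint is the variant.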